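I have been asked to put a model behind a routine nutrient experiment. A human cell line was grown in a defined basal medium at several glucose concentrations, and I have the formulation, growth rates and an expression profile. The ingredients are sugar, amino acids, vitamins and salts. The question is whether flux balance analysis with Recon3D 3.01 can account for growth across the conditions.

I see no lipid in that recipe, so where will the model get its membranes? Its phospholipids need Rtotal, Rtotal2 and Rtotal3, and it cannot synthesise any of them. Once I close sinks and demands and limit uptake to medium and oxygen, growth will vanish. Reopening the default triglyceride sink would only disguise the problem with imaginary food.

My first job is therefore to connect real acyl chains to the generic ones. I need cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, followed by Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Without composition data, equal parts will be my stated assumption.

One unavailable donor would disable everything, so I will probe each with a temporary demand, remembering that linoleate is not an isomer human cells can make. I will then check phospholipids and growth, and make sure a model denied all uptake produces no ATP or carbon.

The glucose comparison comes afterwards. Bounds calculated from concentration over time may overstate its effect, so I will ask for measured uptake. I will make no claims about lipid fluxes.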